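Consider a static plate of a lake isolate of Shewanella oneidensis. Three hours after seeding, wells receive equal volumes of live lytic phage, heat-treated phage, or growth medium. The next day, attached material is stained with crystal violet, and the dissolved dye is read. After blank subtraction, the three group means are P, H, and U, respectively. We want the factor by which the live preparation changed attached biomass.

Untreated growth gives U. Live stock multiplies this by a, so P = aU. Heated stock can itself add biofilm, so it needs its own factor, giving H = bU.

The tempting ratio P/H therefore equals a/b. Whenever b exceeds one, stimulation shrinks or reverses, and removal looks larger. Nothing guarantees that live stock shares b, so we cannot assume it cancels.

Hence, report a = P/U, with b = H/U as a separate treatment effect. Evidence about b conflicts across laboratories, so measure it in each experiment.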